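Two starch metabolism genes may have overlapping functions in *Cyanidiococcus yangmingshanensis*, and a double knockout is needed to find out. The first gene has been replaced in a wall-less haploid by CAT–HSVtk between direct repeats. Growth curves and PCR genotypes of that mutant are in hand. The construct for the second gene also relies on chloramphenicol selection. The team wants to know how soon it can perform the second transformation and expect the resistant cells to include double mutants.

The second selection can work only in a chloramphenicol-sensitive host, so the schedule depends on recovering cells that have lost the first cassette.

Suppose recombination between the repeats has left R₀ cassette-free cells among M₀ carriers, with R₀ much smaller than M₀. Let their net growth rates under a drug be r and m. Ignoring new recombination, the culture's growth curve follows

N(t) = R₀ exp(rt) + M₀ exp(mt),

and its composition follows

R(t)/M(t) = (R₀/M₀) exp[(r − m)t].

If m is nearly r, the ratio hardly changes before the flask saturates. This is the case with ganciclovir, which only slightly inhibits CAT–HSVtk *Cyanidiococcus* despite working in *Galdieria*. The culture stays chloramphenicol resistant, and untransformed cells would overrun the second selection.

We therefore want m negative and r positive. The drug that achieves this is 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk activates to 5-FdUMP, blocking thymidylate synthase. The live count then collapses as carriers die and recovers later from the small R₀. The procedure follows from this.

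1. Omit chloramphenicol so that recombinants can grow, and put the mutant in acidic liquid MA with 10 µg/mL 5-FdU.
2. Check the signs of r and m by growing wild type and mutant, each with and without drug. The dose is established in just one background, so include 5 and 20 µg/mL for a new strain or medium.
3. At day 7, require that most carriers are dead and wild type lives. If m stays positive at every dose, try another HSVtk substrate.
4. Continue incubation until recombinants emerge, near day 21.
5. Isolate clones. HSVtk mutants would follow the same curve, so establish excision by flanking PCR, cassette-specific PCR and restored chloramphenicol sensitivity.

The second transformation can thus begin after about three weeks, plus the time to isolate, verify and expand a clone.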